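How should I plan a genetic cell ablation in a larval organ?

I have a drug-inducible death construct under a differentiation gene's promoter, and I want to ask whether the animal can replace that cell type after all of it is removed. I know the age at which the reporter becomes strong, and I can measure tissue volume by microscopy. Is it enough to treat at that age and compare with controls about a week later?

Choose the age by when the tissue's developmental proliferation declines. An organ can look differentiated while still adding cells quickly, and the youngest may activate your promoter only once the drug has gone. Even a remnant of a few percent can multiply and conceal replacement by progenitors. A week later, complete and incomplete ablations may have similar volumes.

Expose untreated animals of increasing ages to EdU for 48 hours each to locate the decline. Then try one ablation before it and one after, with an exposure suited to your system. Collect at two-day intervals from washout to day 8, again after 48 hours of EdU, and divide each volume by its age-matched control. Decide which schedule worked at days 2–4, using nuclear counts and marker qPCR. Cells positive for both reporter and EdU should be rare until then. If they are plentiful, delay treatment, because no dose kills cells without the construct switched on.

Support for this comes from zebrafish acinar cells, so the pilot matters in any other tissue. If you could tolerate a small remnant, early treatment would be fine.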